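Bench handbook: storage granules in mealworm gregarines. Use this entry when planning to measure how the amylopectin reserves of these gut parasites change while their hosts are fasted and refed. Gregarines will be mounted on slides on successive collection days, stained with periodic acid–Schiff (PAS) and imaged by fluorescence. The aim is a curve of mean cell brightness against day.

PAS brightness can reflect preservation as well as polysaccharide content. In purified mouse brain cysts of one type II Toxoplasma line, methanol fixation and storage at −20 °C yields a weaker signal than paraformaldehyde followed by cold buffer, although both show the overall course over infection. Whether gregarines share this response is not established, so these steps borrow the cyst procedure and include a check.

1. Choose one preservation method before collecting. A change between fasting and refeeding could be mistaken for a change in reserves.
2. By default, fix mounted cells for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS). The habit of using alcohol comes from soluble glycogen and applies poorly to insoluble amylopectin.
3. Hold slides in PBS at 4 °C until staining. Record the dates, since lengthy storage in buffer cannot be assumed harmless.
4. Apply 0.5% periodic acid for 5 minutes. This creates the aldehydes with which the dye reacts.
5. Apply Schiff reagent, diluted 1:10 in tap water, for 10 minutes in darkness. In Toxoplasma, these conditions separate dim cysts from bright ones.
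6. Image everything at one exposure that leaves the brightest cells unsaturated, so that readings share a scale.
7. To learn whether methanol weakens the gregarine signal, distribute one granule-rich preparation over replicate slides and preserve half by each method. Store them equally long, stain them together and image as in step 6. Check whether the difference in mean cell intensity exceeds the variation among replicates. Using one preparation keeps host feeding out of the comparison.
8. Analyse any existing all-methanol series separately for its trend. Combining its intensities with paraformaldehyde readings would confound handling with biology, so build each curve from one method only.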